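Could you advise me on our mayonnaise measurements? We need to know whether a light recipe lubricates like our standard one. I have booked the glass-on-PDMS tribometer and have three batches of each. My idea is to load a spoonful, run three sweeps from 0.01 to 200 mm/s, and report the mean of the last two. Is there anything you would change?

Yes, I would base the comparison on the sweep you plan to drop. Mayonnaise is an emulsion, and rubbing may merge its droplets into an oil film that lowers friction. If your recipes break down to different extents, the last two sweeps could agree beautifully while misrepresenting the gap between products.

1. Give every replicate a new spoonful, clean surfaces and the same rest, with no running-in after loading.
2. Keep your three ascending sweeps. For the main Stribeck curve, average the first sweeps within each batch, then report the mean and standard deviation across batches.
3. Make separate averages for the second and third sweeps. Calculate each spoonful's fractional loss of peak friction, (first − third)/first, to assess shear stability.
4. Examine unsmoothed first sweeps for a local dip, beyond which the sample may already be altered.
5. Compare recipes at the low-speed peak and at speeds chosen beforehand.

This reasoning comes mainly from curve shapes in model cheese spreads, so examine your mayonnaise under a microscope before and after sliding. Claims about mouthfeel would need sensory testing.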